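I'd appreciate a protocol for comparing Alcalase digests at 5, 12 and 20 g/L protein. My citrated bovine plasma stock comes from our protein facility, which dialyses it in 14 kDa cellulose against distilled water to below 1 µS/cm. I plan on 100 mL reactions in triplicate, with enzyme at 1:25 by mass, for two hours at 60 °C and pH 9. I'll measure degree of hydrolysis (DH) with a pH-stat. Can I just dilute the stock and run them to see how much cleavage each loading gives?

Yes, dilute it and go ahead. The trouble with plasma loading series arises when the citrated bovine stock is untreated. Its measured DH is then about a third below that of dialysed plasma even at 5 g/L, and the gap widens at high loading, so the most dilute digest gives a false impression of the limit.

Your facility already dialyses the stock thoroughly against water. Whether the benefit comes from losing small solutes or from some change in the proteins, your material has had it, and there is no reason to repeat the treatment.

1. Mix the stock gently and establish its protein concentration as supplied. Use a measurement made after the facility's processing, or assay it yourself.
2. For each reaction, take enough stock to supply 0.5, 1.2 or 2.0 g of protein. The volume in litres is that mass divided by the stock concentration in g/L.
3. Add distilled water, leaving room for pH adjustment and enzyme within the final 100 mL. Prepare three vessels for each loading.
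4. Calibrate the electrode for the working temperature, warm the mixture to 60 °C, and adjust it to pH 9. Zero the base counter so that this adjustment is not counted as hydrolysis.
5. Start the reaction with 20, 48 or 80 mg of Alcalase, respectively, and hold the pH with standardised sodium hydroxide for two hours.
6. Convert the base consumed to DH using the protein mass in that vessel. Report the mean and spread at each loading.

You should get close to 20% at all three concentrations, and you can read that agreement at face value. If you also examine peptide sizes, expect a greater proportion of small ones in the 5 g/L digest, since matching DH does not mean matching composition.

Make up the nine reactions directly from the stock you have, and compare them as planned.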